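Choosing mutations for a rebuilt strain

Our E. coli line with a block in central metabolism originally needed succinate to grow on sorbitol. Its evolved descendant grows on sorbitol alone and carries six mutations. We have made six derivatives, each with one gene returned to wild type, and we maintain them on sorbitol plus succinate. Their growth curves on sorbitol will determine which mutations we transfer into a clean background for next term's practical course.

Preculture without sorbitol before deciding which mutations to drop.

1. Substitute a substrate entering on the same side of the block, keeping succinate. Sorbitol can enrich new suppressor mutants even in supplemented medium, and their growth could make you omit an essential allele.
2. Compare candidate substitutes, since none is guaranteed. Choose one that supports all strains, preserves the parent's phenotype and minimizes escape.
3. Follow about eight independent, washed cultures per derivative on sorbitol for at least five days, because erratic lags suggest suppressors.
4. Drop an allele only if its revertants grow uniformly without new mutations.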